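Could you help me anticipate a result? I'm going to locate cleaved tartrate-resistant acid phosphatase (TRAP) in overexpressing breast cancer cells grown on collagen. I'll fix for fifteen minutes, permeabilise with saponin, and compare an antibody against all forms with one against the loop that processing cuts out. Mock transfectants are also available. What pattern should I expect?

Notice that your product will be defined entirely by something failing to bind. Binding fails when a site has been removed, but also when something is in the way. In lipid-binding assays, for instance, applying blocking protein first can erase a real interaction, possibly by covering the lipids before the test protein arrives.

In your cells, a closed conformation or a binding partner might do that to the loop. You would see too little precursor and credit the difference to cleavage.

I'd expect vesicular total staining and more diffuse loop staining. But that pattern also turns up in breast cancer cells with no detectable cleaved TRAP, so those vesicles may hold masked precursor. The evidence is limited to one cell background.

Run your mock transfectants on a reducing blot to verify that they contain precursor without detectable product. Stain and image both lines identically across three independent cultures. For each antibody, measure patchiness as 100 × standard deviation / mean cytoplasmic intensity in summed z-stacks. If the gap between antibodies survives in the mock cells, don't assign an isoform to the vesicles.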